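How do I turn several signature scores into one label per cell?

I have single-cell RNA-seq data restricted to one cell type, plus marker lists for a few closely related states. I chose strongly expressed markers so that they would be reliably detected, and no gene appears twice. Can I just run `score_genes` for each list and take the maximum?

Your strongly expressed markers probably land in the widest expression bin, where `score_genes` supplies ill-matched controls. Even disjoint lists then get unequal baselines, and one can win across related states.

Use Adjusted Neighborhood Scoring instead. With samples pooled, order genes by average log-normalized expression and discard markers among the leading 50. Leaving out the signature's own genes, select for each marker the 100-gene stretch whose average is nearest that marker's. A cell's score is the mean of (marker − average of its controls). Take the maximum of those scores.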